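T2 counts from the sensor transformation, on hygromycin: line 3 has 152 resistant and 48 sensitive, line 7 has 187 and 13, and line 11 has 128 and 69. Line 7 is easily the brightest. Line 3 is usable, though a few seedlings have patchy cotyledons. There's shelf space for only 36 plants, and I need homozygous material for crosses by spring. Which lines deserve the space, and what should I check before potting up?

I'd give 24 places to line 3 and 12 to line 7 as a backup, and drop line 11.

Line 3 fits 3:1, as expected for one insertion locus, so it's your quickest route. A third of its resistant seedlings should be homozygous, giving you about eight from 24. The patchiness could be silencing, but damage or hygromycin stress can look similar, so check the true leaves and pot only seedlings with even signal in both channels.

Line 7 fits 15:1, suggesting two unlinked loci, which may also explain its brightness. A fully resistant T3 family could still be segregating at one locus, and extra copies raise the risk of silencing. Look instead for bright T3 families segregating 3:1, expected from about a quarter of these plants, and fix that single locus in the following generation. Line 11 is closer to 2:1, which suggests homozygous lethality, poor transmission or marker silencing, none of which suits your deadline.

Before potting, confirm that each seedling has a proper root and growing true leaves, since sensitive seedlings can stay green on hygromycin. Check localisation and compare growth with wild type on plain medium. Test spare siblings for a sensor response too, because brightness alone doesn't show that it works. If patchiness extends into new leaves in many line 3 seedlings, reverse the allocation and allow for the extra generation.

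Harvest each plant separately and sow about 60 to 100 T3 seeds per family on hygromycin. Keep line 3 families that are fully resistant and uniformly fluorescent. If time gets tight, cross several labelled line 3 T2 plants as they flower, then keep only the crosses whose parents prove homozygous in the progeny test.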